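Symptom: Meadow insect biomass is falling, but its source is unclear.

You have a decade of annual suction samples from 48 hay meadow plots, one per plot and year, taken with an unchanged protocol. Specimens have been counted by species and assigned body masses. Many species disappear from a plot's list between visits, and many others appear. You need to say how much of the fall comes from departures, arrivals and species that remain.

Likely cause: Real change is mixed with species being missed by chance. Do not correct this by shuffling individuals between years at fixed totals. If all species drop by a quarter, the shuffles drop equally, and subtraction erases the decline.

Fix: Measure chance turnover inside each sample. The first three steps matter most.

1. Make two half-samples. With N specimens, take a Poisson number averaging N/2 and select that many at random, without replacement, as A. The remainder form B. Redraw if either would be empty.

2. Create lag-zero controls by comparing A with B in both orders. Species seen only in the first contribute their biomass as a negative loss, those only in the second contribute gain, and the rest of the difference goes to shared species. Control losses and gains cancel on average.

3. Keep the same halves for comparisons between years, matching the letters. Intact samples have proportionally less noise, so do not substitute them. State biomass per half-sample.

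4. Use years one to five as starting points, include long lags, and discard lags with only one year pair. Repeat with another window.

5. Fit each component against lag, controls included, treating plot, starting year and comparison year as random effects. For heavy-tailed residuals, use sign(x)√|x|.

6. Run that fit on 1,000 random subsets, each containing any plot-year at most once. Summarize with the median and the 2.5th to 97.5th percentile range.

Verify: Real change shows as movement away from the controls, such as growing losses alongside flat gains. Refit without controls to see whether they alone produce the slope. Chart controls and coverage, approximately 1 − singletons/N, over calendar years. Rerun after excluding species occupying under 10% or 30% of plots.

Limits: Validation is thin, and strong aggregation may make the controls too small, so test them against true replicates where available. Weather-related catchability remains uncorrected, and absence from a sample does not establish extinction.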